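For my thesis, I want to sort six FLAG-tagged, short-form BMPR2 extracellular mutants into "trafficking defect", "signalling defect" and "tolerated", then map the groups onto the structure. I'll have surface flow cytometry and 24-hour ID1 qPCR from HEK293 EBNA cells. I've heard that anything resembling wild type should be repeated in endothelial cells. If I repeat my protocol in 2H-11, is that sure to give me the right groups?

No, changing the cells alone is not sure to work. The evidence rests on one variant, N126S, which has normal surface levels and no clear qPCR defect in EBNA but fails a later, serum-starved reporter assay in HepG2 and 2H-11. Both host and assay differ between those results. Production cells might fold it better, or high expression and an early readout might let a partly active receptor saturate the response. In the second case, your protocol could miss it in 2H-11 too.

You do need to follow up the apparent passes, so use a design that tests both possibilities.

1. Run your mutants with wild type, empty vector, G83E, G89E and N126S. G83E should abolish signalling and G89E should reduce it, but severe binding mutants do badly in either host and cannot stand in for N126S.

2. Grow EBNA and 2H-11 side by side in 24-well plates, in DMEM plus 10% fetal bovine serum.

3. Introduce each construct at three DNA doses, together with BRE-luciferase and β-galactosidase, in triplicate.

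4. Give both lines 48 hours followed by a night without serum, and then measure both reporters.

5. Take the ratio of luciferase to β-galactosidase, and work out (mutant − empty vector)/(wild type − empty vector) separately for each line and dose.

When a mutant passes across the doses only in EBNA, go with 2H-11 and count it as impaired. When lowering the DNA or matching the conditions shows the defect in EBNA, make that your standard assay. When it passes in both and the defective controls fail, replace "tolerated" with "no defect detected under these conditions".

Report your flow data in a separate column headed "surface level in HEK293 EBNA", as they describe trafficking in that host. Then colour the structure by the reporter results, using grey for unclassified mutants that have passed only in EBNA.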